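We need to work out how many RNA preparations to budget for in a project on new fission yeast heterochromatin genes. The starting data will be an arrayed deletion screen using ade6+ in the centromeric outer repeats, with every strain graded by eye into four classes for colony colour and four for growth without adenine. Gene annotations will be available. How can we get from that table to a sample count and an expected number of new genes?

The sample count follows from the shortlist, so derive that first.

Derepressing ade6+ both lightens colonies and permits growth without adenine. Strong defects therefore show in both readouts, about equally well. One might expect intermediate scores to be interchangeable too, but intermediate growth is richer in known silencing genes, for unknown reasons. Budgeting from colour means nearly twice as many strains and no extra known genes.

True hits are not yet identifiable, so use known genes as a proxy. For each readout and class, calculate K/N, where K counts known silencing genes and N counts strains. Begin with growth classes 1 and 2, extend until known genes stop appearing, and check that mild mutants are included.

If this list has U unannotated strains, and you use r replicates and C control strains, RT-qPCR of native centromeric transcripts needs r × (U + C) preparations. Expect roughly U/2 strains to confirm, pending PCR checks and independent deletions. That is not a complete census, because growth misses some factors.

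Budget from the growth list unless K/N favours colour.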